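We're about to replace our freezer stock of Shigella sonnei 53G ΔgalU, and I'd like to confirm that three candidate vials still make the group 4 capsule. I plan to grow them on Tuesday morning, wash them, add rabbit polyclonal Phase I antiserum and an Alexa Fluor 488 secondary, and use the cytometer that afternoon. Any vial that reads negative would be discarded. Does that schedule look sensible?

The fluorescence you record comes from antibody held on each cell, so it reflects sample preparation as well as capsule production. In this deep-rough mutant, live cells give a low signal that shifts between preparations, while cells fixed at the outset give a strong, specific one. Your same-day schedule could have you discarding good vials, and adding fixative at the end wouldn't save them.

On Tuesday, collect each culture at OD600 0.5 and take it directly into 0.5% formalin in PBS at 2 × 10^7 CFU/mL, with no wash in between. Leave the tubes agitating at room temperature overnight. Treat a polymer-negative strain identically.

On Wednesday, wash and give the cells an hour at 4°C in antiserum diluted 1:5000, with an unrelated serum in parallel. Rinse in PBS with 1% BSA and allow an hour on ice in your secondary. Wash, then finish with 20 minutes on ice in 4% formalin in PBS. Subtract the secondary-only mean from each reading.

Move your booking to Wednesday and judge the vials on those fixed samples.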